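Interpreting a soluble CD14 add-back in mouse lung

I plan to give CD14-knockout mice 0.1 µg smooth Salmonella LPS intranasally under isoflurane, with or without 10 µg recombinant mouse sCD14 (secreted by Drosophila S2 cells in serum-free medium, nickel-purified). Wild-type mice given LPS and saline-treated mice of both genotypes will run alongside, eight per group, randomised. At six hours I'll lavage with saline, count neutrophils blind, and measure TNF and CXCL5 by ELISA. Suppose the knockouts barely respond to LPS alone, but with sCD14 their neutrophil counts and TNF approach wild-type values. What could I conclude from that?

The main question is whether the protein preparation could inflame the lung by itself, since no group receives it alone. Insect cells make no LPS, but buffers and columns can introduce it. At a rough contamination level of 1 EU per microgram, the dose would carry about 1 ng, only 1% of the intended challenge. Insect glycans or host proteins would likewise have to be remarkably active to reproduce near-wild-type TNF and neutrophil responses.

Purification could leave nickel or imidazole, and copper if it was used for induction. Buffer exchange should reduce these to traces, and nickel's direct activation of human TLR4 depends on histidines that mouse TLR4 lacks. Serum-free culture avoids carrying over bovine CD14 and LPS-binding protein.

The added protein might also reduce LPS losses on plastic, but smooth LPS signals poorly without CD14 at low doses, so modestly better delivery would hardly close the gap. Isoflurane, saline and lavage are shared across groups and cannot explain the selective rescue.

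The supported conclusion is that this low-dose response requires CD14, and that soluble CD14 can largely substitute for the membrane-anchored form in driving neutrophil recruitment and TNF release at six hours, most likely by delivering LPS to TLR4–MD-2. An sCD14-only knockout group and an endotoxin assay would confirm that reading. Because 10 µg is a generous dose, the result does not establish that endogenous sCD14 normally does this job, identify the responding cells, or demonstrate restoration of CXCL5 or TRIF-dependent signalling.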